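Template matching is meant to identify a protein's shape in high-speed atomic force micrographs. I read that the templates assume a motionless molecule, whereas the real one moves between scan lines. The fit chases the ragged outline, choosing wrong shapes and excessive tilts.

My other reading was on dating population expansions from pairwise DNA differences. The standard model permits one expansion peak. Given two, it follows the larger and may still pass its fit test, so sites with one history receive very different dates.

I take from both that when a model is forbidden to represent something, its remaining parameters bend to accommodate it.

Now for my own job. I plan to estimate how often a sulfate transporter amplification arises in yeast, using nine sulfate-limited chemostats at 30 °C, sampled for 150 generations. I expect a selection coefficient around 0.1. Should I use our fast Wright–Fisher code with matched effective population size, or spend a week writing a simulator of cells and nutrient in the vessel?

The fast code settles the population's dynamics in advance, so any mistake there will land in what I estimate. Its tidy generations are my motionless template, and the start-up phase, like the second peak, has nowhere to go. Nor have overlapping generations or nutrient-dependent growth. The formation rate takes the strain, as tilt and date did. I couldn't deduce the direction from my reading, but it is known for chemostats: I would think amplifications arise more readily than they do.

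At this selection strength, Wright–Fisher gives the right coefficient and a rate three to five times too high, so I'll write the simulator. It will start at inoculation, track sulfate, and draw Poisson numbers of divisions, washouts and mutations for the ancestor, the variant and competing mutants. I'll train a neural posterior estimator on 10,000–100,000 runs, fit each vessel separately, and report the rates as model-dependent.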